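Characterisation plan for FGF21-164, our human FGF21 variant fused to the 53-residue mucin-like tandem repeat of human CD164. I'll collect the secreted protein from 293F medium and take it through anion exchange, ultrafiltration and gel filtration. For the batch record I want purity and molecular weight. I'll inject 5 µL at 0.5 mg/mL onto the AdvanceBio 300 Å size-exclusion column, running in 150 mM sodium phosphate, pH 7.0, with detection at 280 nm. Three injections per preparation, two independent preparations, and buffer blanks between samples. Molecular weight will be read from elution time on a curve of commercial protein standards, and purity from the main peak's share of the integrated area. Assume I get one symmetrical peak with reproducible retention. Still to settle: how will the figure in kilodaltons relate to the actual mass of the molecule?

Let's draw what the column actually senses, which is how much room a molecule occupies in solution. Converting that to kilodaltons was worked out with compact, globular proteins, and it only holds if our sample packs its mass about as tightly as those standards do.

Now we sketch our molecule. FGF21 contributes roughly 19 to 20 kDa and already has flexible ends. The 53 added residues bring the polypeptide to about 25 kDa. That segment is rich in threonine and serine, and 293F cells will decorate it with O-glycans, many of them sialylated. These stiffen it into an extended, heavily hydrated brush.

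We need to keep two effects apart. The sugars add real mass: as a rough estimate, ten to twenty glycans at 0.7 to 1 kDa each would put us around 32 to 45 kDa. The extended shape then adds apparent mass on top. Because globular mass scales approximately with radius cubed, a radius just 26% larger doubles the reading. That much expansion is quite plausible for a mucin tail on a partly disordered protein. The 150 mM phosphate should screen most charge interactions with the packing, but it won't make the tail compact.

Would our symmetrical, reproducible peak warn us? It wouldn't, because the same bias applies to every injection and both preparations. We could easily mistake a well-behaved monomer for a dimer or trimer, or assign all the excess to sugar.

So the figure will overestimate the actual mass, even counting the glycans, plausibly by around twofold or more, and we cannot apply a dependable correction factor. We should record it as apparent molecular weight relative to globular standards, and keep the area percentage as SEC purity. For actual mass, we need intact mass spectrometry, with MALDI being useful for heterogeneous glycoforms, or SEC-MALS with UV and refractive index detection, which also establishes whether it is a monomer.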